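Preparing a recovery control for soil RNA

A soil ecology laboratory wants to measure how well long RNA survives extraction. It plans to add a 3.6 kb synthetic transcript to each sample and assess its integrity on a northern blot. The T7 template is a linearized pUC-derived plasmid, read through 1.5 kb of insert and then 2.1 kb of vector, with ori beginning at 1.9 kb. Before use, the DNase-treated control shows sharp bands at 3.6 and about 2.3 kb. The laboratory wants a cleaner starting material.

The shorter band matches the distance from the promoter to a point inside the replication origin. A pUC-type origin can terminate roughly half of passing T7 polymerases, so this control probably contains short molecules from the moment it is made. Stricter RNase precautions, longer digestion and PCR of the same region would all leave the cause in place.

The remedy is to obtain the whole length from origin-free DNA. This plasmid offers only 1.9 kb before the origin. Insert at least another 1.7 kb between promoter and origin, and end the template at 3.6 kb, before the origin begins. Alternatively, amplify 3.6 kb from an origin-free source with a promoter-bearing forward primer. In either case, verify that only one T7 promoter is present, and inspect a small, DNase-treated reaction on a denaturing gel for new stops.

The precise termination site remains uncertain, but the diagnosis can be checked. Cutting the enlarged plasmid at the old, distant site should give a short RNA lengthened by exactly the added amount. Where redesign is impossible, gel-purify the full-length transcript and allow for the loss.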